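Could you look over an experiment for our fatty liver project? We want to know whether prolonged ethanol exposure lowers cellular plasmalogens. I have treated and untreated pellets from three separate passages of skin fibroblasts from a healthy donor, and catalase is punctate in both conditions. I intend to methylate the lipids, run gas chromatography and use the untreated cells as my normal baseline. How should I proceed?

Dimethylacetal peaks come from plasmalogens, whose synthesis requires PEX7 to bring alkyl-DHAP synthase into peroxisomes. An untreated baseline misleads when the cells start out depleted, as PEX7-deficient IHH hepatocytes do and some HepG2 stocks may. Yours are healthy donor fibroblasts, which are the appropriate normal reference, so carry on as intended.

Process all pellets together. Divide each C16:0 or C18:0 dimethylacetal peak by its matching fatty acid methyl ester, then compare ethanol with untreated cells within each passage. A consistently lower ratio supports a fall in relative plasmalogen content.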